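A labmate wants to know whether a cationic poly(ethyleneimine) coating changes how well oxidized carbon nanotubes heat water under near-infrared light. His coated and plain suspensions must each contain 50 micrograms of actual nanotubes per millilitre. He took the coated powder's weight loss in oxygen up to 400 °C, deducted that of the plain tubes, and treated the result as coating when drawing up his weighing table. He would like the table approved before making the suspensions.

The table should wait for elemental analysis. Coated tubes apparently burn alongside the polymer while plain ones survive, so his deduction can leave the nanotube fraction too low. He would then weigh out too much powder and might credit the coating for the extra heating.

He should measure nitrogen percentages in the washed, dried powder, the plain tubes and the exact polymer applied. The nanotube fraction is f = 1 − (N_powder − N_plain)/(N_polymer − N_plain), and he needs 50/f micrograms of coated powder per millilitre. Comparing f with his original fraction will show whether the table was affected.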